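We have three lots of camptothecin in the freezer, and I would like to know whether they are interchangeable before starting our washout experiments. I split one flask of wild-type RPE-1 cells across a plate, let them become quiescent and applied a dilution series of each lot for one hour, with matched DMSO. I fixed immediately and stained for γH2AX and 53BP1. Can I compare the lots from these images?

Plot foci per nucleus against concentration for each lot, after subtracting the DMSO mean, and compare the curves where they are still rising. That range matters most because a weak lot can look fully active once the response plateaus or the foci merge.

Foci can give a false order when different genotypes mark their breaks unequally, as when a repair mutant loses both markers with its DNA still broken. That comparison calls for a physical break assay. Your wells all came from one flask and received the same compound, so they share the same signaling machinery, and counting foci suits your question.

Use identical exposure settings and detection thresholds throughout, and hide the lot labels during scoring. Choose one marker as the primary readout beforehand. Repeat on three separate days with fresh dilutions, then estimate the concentration of each lot needed to reach the same midrange count. If those estimates and their uncertainty fall within a tolerance you set in advance, treat the lots as interchangeable and begin your experiments.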